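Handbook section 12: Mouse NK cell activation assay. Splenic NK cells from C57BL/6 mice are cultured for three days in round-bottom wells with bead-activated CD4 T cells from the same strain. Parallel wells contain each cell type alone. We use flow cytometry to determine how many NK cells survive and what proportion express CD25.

Human NK cells can acquire CD3 from activated T cells they touch, and can stain dimly for CD4. Evidence is limited even in humans, so check whether mouse cells do likewise.

1. Label NK cells with CFSE before mixing, including controls. This matters most, because it identifies them independently of surface proteins.
2. Harvest with EDTA, pipette well and gate live singlets tightly, since conjugates also carry both lineages' markers.
3. Select dye-positive cells, allowing for division, and confirm NK1.1 and NKp46. Starting with CD3 exclusion could remove the very cells that received help, understating survival and probably activation.
4. Examine CD3 and CD4 last. Keep negative and dim cells, and exclude those as bright as that well's T cells. Fluorescence-minus-one boundaries would reject NK cells carrying borrowed protein.
5. Measure counts and CD25 in this inclusive gate in every condition, so that comparisons are fair.
6. Calculate 1 − (strict count/inclusive count) per mouse to show what CD3-negative gating loses. If labelled cells show no shift, conventional gating is adequate.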